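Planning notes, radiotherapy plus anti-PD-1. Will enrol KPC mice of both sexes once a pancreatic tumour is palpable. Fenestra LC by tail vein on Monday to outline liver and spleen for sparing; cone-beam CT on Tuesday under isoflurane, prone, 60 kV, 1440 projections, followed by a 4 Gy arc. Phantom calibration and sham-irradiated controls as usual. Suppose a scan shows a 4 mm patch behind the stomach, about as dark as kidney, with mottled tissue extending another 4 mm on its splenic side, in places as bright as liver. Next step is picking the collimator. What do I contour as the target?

It would be easy to call the dark patch tumour and spare everything bright. The patch fits, since poorly perfused pancreatic tumour and kidney should both enhance little a day after Fenestra LC. But brightness only tells me where iodine has ended up. Liver takes up this lipid emulsion through hepatocytes, while a tumour could retain it overnight through leaky vessels, poor drainage and macrophages. KPC tumours are rich in macrophages and unevenly perfused, so one mass could have both dark and mottled parts.

Could the extension just be spleen or a liver lobe? Either should continue into a recognisable organ with a smooth border on neighbouring slices. Irregular tissue running out of the patch fits the pancreatic body and tail better. Breathing during 1440 projections will blur edges, but is unlikely to manufacture four millimetres of mottling, and a calibration error would not be so local.

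Bowel is the stronger rival. The agent is cleared through bile, so by Tuesday intestinal contents could be patchily bright, and mineral in chow can add to that. A loop beside the pancreas could look very similar, and attenuation alone won't separate them. I need to know whether this tissue is solid or has a wall and lumen.

Enrolment gives me another clue. I will have felt this tumour through the abdomen, which is easier to believe of an 8 mm mass than a 4 mm nodule tucked behind the stomach. Covering only the dark part risks leaving half the tumour length outside the field, making any interaction with anti-PD-1 hard to interpret. Needlessly irradiating spleen could also alter the immune response, so I still want a close outline.

I'll contour the patch and mottled extension together, about 8 mm long, and choose the collimator to cover that plus my motion margin. I'm only moderately sure, so I'll check the extension by ultrasound before the arc and trim anything that proves to be bowel or spleen.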